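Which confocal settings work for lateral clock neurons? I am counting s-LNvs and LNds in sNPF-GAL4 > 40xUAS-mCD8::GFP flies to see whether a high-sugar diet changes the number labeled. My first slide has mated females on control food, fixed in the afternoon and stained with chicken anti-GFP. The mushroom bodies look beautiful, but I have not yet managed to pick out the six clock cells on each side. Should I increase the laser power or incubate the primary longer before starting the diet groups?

Bright mushroom bodies with no obvious clock cells is just what this driver tends to give in females. Your cross and antibody worked, and more laser power is unlikely to help.

Your six cells come from the peptide map, which has four s-LNvs and two LNds. A GAL4 line can follow the gene in one region and stay undetectable in another. With your reporter, plan on about zero of each per hemisphere in females and fewer than 0.5 of each in males. That estimate rests on sparse evidence for one line, and the sex difference is unproven, so check it before starting the diets.

1. Entrain a small batch of each sex and fix around ZT20, when Timeless is abundant. Stain for Timeless, PDF and GFP.
2. Outline the clock neurons with the green channel off, then score GFP within the outlines. This separates an unlabeled cell from one you failed to find. Keep the mushroom bodies as your positive control.
3. For each sex and cluster, work out positives per hemisphere (r) and the countable fraction of hemispheres (f). For k positive cells, dissect about k/(2rf) brains. If r were 0.3 and f were 0.8, 30 cells would take about 63 brains per diet.
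4. If almost nothing is labeled, pilot another insertion or a knock-in, or simply report a bound. After n entirely negative brains, the 95% upper limit on the fraction with labeling is 1 − 0.05^(1/n), about 18% for fifteen. List animals, hemispheres, identified cells and positives.
5. If you later add PDF-GAL80, verify it with PDF-GAL4, because losing an already rare signal shows very little.

Finally, dark cells may still contain sNPF or a working amount of effector. Even so, consider the driver's other targets before crediting these cells with any behavioral effect.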